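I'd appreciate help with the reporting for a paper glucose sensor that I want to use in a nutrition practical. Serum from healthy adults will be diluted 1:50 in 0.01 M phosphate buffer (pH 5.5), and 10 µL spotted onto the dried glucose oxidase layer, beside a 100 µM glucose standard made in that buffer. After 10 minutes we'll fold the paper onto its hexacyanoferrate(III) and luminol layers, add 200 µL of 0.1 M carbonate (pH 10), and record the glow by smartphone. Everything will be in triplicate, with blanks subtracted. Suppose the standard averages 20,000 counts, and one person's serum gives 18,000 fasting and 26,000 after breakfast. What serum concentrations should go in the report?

I'll start with the ratios. The fasting signal is 0.90 of the standard and the later one is 1.30, corresponding to 90 and 130 µM in the diluted samples. Both are close to the standard, so modest curvature in the response would make little difference. Sample and standard volumes match, and the carbonate dilutes them equally, leaving only the factor of 50 to apply.

My main question is whether serum removes peroxide or suppresses the glow in a way that the buffer standard misses. After dilution, I'd expect roughly 5 to 8 µM urate, about 1 µM ascorbate and around 10 µM albumin thiol, against about 100 µM glucose. Shifting the result by a fifth through peroxide consumption would take around 20 µM of efficient scavenger. Urate and thiols react slowly with peroxide at pH 5.5, and there is too little ascorbate. They can also intercept luminol radicals, but they meet excess hexacyanoferrate(III), which oxidises such reductants in alkali. I'd expect a small bias, perhaps several per cent. Catalase or haem from ruptured red cells could matter more, so I'd use promptly separated serum without visible haemolysis.

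I also wonder whether serum shifts the enzyme's pH. It contributes about 0.5 mM bicarbonate to 10 mM phosphate. Phosphate buffers weakly at pH 5.5, so the pH could rise by a few tenths, but that stays within glucose oxidase's broad optimum.

Neither concern justifies a correction, so I'd report 4.5 mmol/L fasting (about 81 mg/dL) and 6.5 mmol/L after breakfast (about 117 mg/dL), a rise of 2.0 mmol/L. I'd describe these as estimates from a single-point calibration, corrected for the 50-fold dilution. Both are plausible for a healthy adult.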